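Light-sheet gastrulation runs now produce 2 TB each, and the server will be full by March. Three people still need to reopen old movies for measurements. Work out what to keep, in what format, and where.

Keep one compressed working copy of each active movie on the server, and move the raw data to institutional archive storage.

- Archive raw data for every usable or published run, with metadata, calibration and processing settings. Keep two copies in separate locations for the period your funder requires.
- Keep fused, cropped movies online as multiscale OME-Zarr with lossless Zstandard compression, so all three people can load just the regions they need in Fiji or napari. BigDataViewer HDF5 is a good alternative if they rely on Mastodon or BigStitcher.
- Keep tracks, measurements, scripts and small preview movies online permanently, with backups.
- Delete failed runs, duplicates and reproducible intermediates once their owner agrees.

Compression often saves about half, and cropping and fusing views can save considerably more. Convert one run first to measure the saving and confirm that an existing measurement reproduces. Then work from the oldest runs forward, verifying checksums and testing a restore before removing originals. Record each run's owner and location in a shared index.

Request the archive allocation now, since approval can take weeks. One run a week means roughly 100 TB a year per copy before compression. If your institution has no archive, cold cloud storage works, but budget for retrieval fees. If March comes first, a RAID storage unit on 10 gigabit Ethernet will bridge the gap.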